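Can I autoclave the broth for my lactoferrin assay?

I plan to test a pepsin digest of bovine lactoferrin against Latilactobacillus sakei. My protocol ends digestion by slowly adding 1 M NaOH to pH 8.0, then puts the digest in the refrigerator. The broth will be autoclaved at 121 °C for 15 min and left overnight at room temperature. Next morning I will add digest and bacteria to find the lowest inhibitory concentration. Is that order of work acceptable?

Best answer: The detail that matters is that your broth cools overnight before it meets the digest. The autoclave heats only the medium, so your order of work is fine.

Heat becomes a concern when it is used to end the digestion. A bovine lactoferrin pepsin digest finished that way, typically at 80 °C for 15 min, is around twentyfold weaker in broth against at least one L. sakei strain than a digest taken to pH 8.0. That is enough to make someone discard useful material.

Your protocol already uses the better stop. The gradual NaOH addition inactivates pepsin, and the digest is never heated afterwards. Whether the difference comes from harm done by heat or a benefit of raising the pH is unsettled, but your procedure gives the more potent preparation either way.

Make twofold dilutions in the cooled broth, keeping the final pH consistent. Include a growth control, uninoculated digest in broth, and a blank with matching enzyme and salt. Go ahead and autoclave the broth as planned.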